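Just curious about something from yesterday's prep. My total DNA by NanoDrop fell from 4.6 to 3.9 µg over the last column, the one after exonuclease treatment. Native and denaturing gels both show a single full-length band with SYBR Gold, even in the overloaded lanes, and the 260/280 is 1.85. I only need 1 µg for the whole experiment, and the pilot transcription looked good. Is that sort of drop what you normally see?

Yes, that's normal. You recovered about 85%, which is good for a spin column, where roughly 70 to 90% is typical. Some DNA always stays on the membrane, and a little is left behind in liquid that doesn't spin out.

The true loss of template may be smaller still. The NanoDrop counts everything that absorbs at 260 nm, so if you took the first reading before or during the cleanup of the digest, it would have included any leftover primers and the nucleotides released from them. Removing those is what the step is for.

Your other checks are reassuring, too. A single full-length band on overloaded native and denaturing gels argues against appreciable degradation or nicking, 1.85 is the ratio you'd expect for clean DNA, and the pilot shows that the template works. With nearly four times what you need, there's no reason to repurify or chase the difference.

If yield is ever tight, warm the elution buffer to about 50 to 60 °C, leave it on the membrane for a couple of minutes, and pass the eluate through a second time. For this batch, I'd freeze a few aliquots in low-binding tubes and go ahead with the experiment.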